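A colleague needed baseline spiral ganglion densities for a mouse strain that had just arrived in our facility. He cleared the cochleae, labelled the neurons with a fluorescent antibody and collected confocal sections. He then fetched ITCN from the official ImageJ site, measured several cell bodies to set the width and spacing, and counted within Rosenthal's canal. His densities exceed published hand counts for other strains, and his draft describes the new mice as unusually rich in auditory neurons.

The strain difference is not yet supported, because his download could explain the excess. That edition of ITCN reportedly has no adjustable threshold and works at 0.0, where a hundred neurons can produce around 160 detections. He should repeat the analysis at 0.1 with the UC Santa Barbara edition. The shortcut of multiplying by 0.63 is approximate even in guinea pigs and cannot be assumed for mice or this stain. He should derive his own factor by dividing blind manual totals by automated totals for identical areas across all turns, and then revisit the claim.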